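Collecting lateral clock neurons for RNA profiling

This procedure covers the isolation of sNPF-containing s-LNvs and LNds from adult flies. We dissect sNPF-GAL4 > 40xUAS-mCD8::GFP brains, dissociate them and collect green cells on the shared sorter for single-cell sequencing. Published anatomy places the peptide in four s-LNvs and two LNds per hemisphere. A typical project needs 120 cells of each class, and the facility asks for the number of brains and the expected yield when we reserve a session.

Green events on the sorter come from cells in which the driver makes enough reporter to pass the gate. That population can differ greatly from the cells containing the peptide. sNPF-GAL4 labels mushroom bodies well but rarely reveals clock neurons, even with antibody staining of this reporter. Assume roughly zero of either class in females and less than 0.5 of each per male hemisphere. A full collection tube may therefore hold almost none of your targets.

1. Look for counts from the same driver, reporter and sex. Using the map's four and two can inflate yield roughly tenfold or more. The rates above are provisional and apply to one line, so verify your stock.

2. Stain intact brains before reserving the sorter, keeping males and females separate. Fix near ZT20 and identify cells through Timeless and PDF before scoring GFP. This makes the unlabeled targets countable too.

3. Inspect the mushroom bodies. Their signal confirms the cross and staining, which helps distinguish rare labeling from a failed preparation.

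4. Estimate brains as k/(2rf), where k is cells required, r is positives per hemisphere and f is the usable fraction of hemispheres. For illustration, k = 120, r = 0.2 and f = 1 require 300 brains. Dissociation and sorting losses raise this further, and stained cells may be too dim when alive.

5. Change drivers if r is near zero, because extra dissection will achieve little. Count any replacement afresh, including knock-ins.

6. Record animals, hemispheres, identified cells and positives so that others can plan from them. For n brains without positives, give 1 − 0.05^(1/n) as the 95% upper limit on the fraction with labeling. Missing GFP does not show that the peptide is missing.

7. If a control uses PDF-GAL80, validate it against PDF-GAL4. Failing to recover cells that were already rare says little about repression.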